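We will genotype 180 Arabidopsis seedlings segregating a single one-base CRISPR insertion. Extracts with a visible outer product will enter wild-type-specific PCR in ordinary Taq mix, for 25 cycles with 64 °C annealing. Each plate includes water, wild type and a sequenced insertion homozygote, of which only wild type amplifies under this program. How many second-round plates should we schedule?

Failed extracts won't masquerade as mutants, since an outer product is required.

The count depends on one base really stopping amplification. Small alterations can spare activity, as when a partly mutated bacterial polymerase site possibly still binds its signal molecule. Residual priming would hide homozygotes, and with labs reporting mixed results, new assays need annealing and magnesium (around 0.8–1.0 mM) tested on known mutants.

But this cross's only mutant allele already stays blank under the same hot, short program, so no titration plates are needed.

1. Schedule two 96-well plates, each with 90 seedlings and the three controls.
2. Use the ordinary mix as planned.
3. Take seedlings lacking the inner band forward as homozygote candidates.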